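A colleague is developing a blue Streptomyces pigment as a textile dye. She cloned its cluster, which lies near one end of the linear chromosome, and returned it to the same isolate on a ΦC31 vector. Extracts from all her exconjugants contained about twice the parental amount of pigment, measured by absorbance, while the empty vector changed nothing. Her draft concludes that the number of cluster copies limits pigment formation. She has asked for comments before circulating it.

The native cluster sits in a chromosome arm, whereas the main ΦC31 site sits in the core. Her strains have therefore gained both a copy and a new setting for it. A single relocated copy can produce as much as two copies do, though it may also just restore the parental level. Her empty vector covers only the backbone and site disruption, and neither the neat doubling nor the agreement among clones separates the explanations.

The missing strain has its only pigment cluster at the integration site. I would ask her to proceed as follows.

1. Delete the native cluster and confirm that pigment disappears. Where feasible, remove everything the construct carries, since any regulatory or resistance gene left behind will be duplicated.
2. Integrate the construct into both the deletion strain and the parent. Hers came from that parent, as it should.
3. Verify copy number and location by pulsed-field electrophoresis with Southern blotting and junction sequencing. Especially dark colonies could carry further copies at secondary sites.
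4. Grow several independent clones of each type beside the parent and empty-vector control, and compare whole distributions.
5. Call the empty-vector titer E, the relocated single-copy titer R and the two-copy titer D. Relocation contributes R − E, and also having the native copy contributes D − R. Her conclusion is supported if R matches E and D exceeds both. If R matches D, moving the cluster suffices, although precursor supply could be capping both. An intermediate R suggests that both contribute.
6. Follow biosynthetic, regulatory and any resistance transcripts over time, remembering that higher expression fits either explanation.

Location is only an alternative to exclude. Support for it in native producers is limited and labs' results are mixed, so she needs to test this isolate. Meanwhile, the draft can say that the integrated cluster raised pigment titer, that the vector alone does not explain this, and that copy number, context or both could be responsible.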